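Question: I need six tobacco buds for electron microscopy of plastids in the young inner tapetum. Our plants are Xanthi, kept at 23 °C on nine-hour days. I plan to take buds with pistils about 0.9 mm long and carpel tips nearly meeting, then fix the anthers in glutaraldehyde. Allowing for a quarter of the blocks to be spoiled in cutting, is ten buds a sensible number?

Best answer: Your arithmetic assumes that the outside of one organ predicts the inside of another. That breaks down when the chosen appearance occurs both before and after the wanted tissue forms. "Unfused carpels" alone has this fault in tobacco, since it covers very young buds as well as roughly two days with an inner tapetum.

Nearly meeting tips on a 0.9 mm pistil, however, come at the late end of that period. For your cultivar, temperature and day length, the expected anatomy is an established inner tapetum with no outer one yet, which suits your purpose.

You need no extra allowance for staging. Fix ten buds from separate plants, expect seven or eight usable blocks, and image six.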